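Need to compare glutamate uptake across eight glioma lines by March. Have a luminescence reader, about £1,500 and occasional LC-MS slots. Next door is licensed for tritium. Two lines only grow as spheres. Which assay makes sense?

I'd use tritiated glutamate next door, because gliomas, especially serum-grown lines, often release glutamate, which masks uptake in medium assays. Confirm their permit covers you and get a quote now, though £1,500 should suffice.

1. Plate all eight lines on laminin in 24-well plates. If the spheres won't attach, assay everything in suspension by rapid filtration.
2. Add 50 µM glutamate at 0.5 µCi/mL in buffered saline for 5 to 10 minutes at 37°C, checking linearity first.
3. Include sodium-free buffer to identify EAAT transport, 250 µM sulfasalazine for xCT, and ice-cold blanks.
4. Wash three times cold, lyse in 0.1 M NaOH, count and normalise to protein. Run triplicates on three days.

If tritium falls through, measure labelled glutamate uptake by LC-MS. Choose Glutamate-Glo if net consumption or release is enough. Either way, sample early. Serum-free glioblastoma monolayers can exhaust physiological medium's glutamate within about three hours, making lines look identical next day. This varies between labs, so check at 0, 0.5, 1, 2 and 3 hours and fit only the linear part.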